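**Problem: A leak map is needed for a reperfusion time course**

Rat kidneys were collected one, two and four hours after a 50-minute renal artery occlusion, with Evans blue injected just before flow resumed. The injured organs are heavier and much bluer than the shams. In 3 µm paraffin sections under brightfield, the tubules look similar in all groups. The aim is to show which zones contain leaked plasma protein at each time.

Stain the sections for albumin by immunoperoxidase and build the map from that signal. Leaked Evans blue can be invisible at this thickness, even without counterstain, so colorless tubules do not establish an intact barrier.

For each zone and time, report the percentage of tubules showing brown lumens or diffusely brown cytoplasm, disregarding vessels and small droplets. Quench endogenous peroxidase and run antibody-free controls on injured tissue to catch hemoglobin signal. Expect staining to agree with organ color and weight. Read blue red cells on unstained slides as blood delivered after injection.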